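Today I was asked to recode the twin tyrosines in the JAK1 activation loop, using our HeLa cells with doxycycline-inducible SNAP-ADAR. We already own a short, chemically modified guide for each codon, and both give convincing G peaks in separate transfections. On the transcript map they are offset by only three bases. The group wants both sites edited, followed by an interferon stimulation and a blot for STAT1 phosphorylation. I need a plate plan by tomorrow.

The map makes me want to space the guides a day apart. Yet they would only obstruct each other seriously if they lingered on the message, and surviving in a cell for days is different from staying bound for days. The likely behavior is a short encounter that leaves an inosine behind. I will therefore keep both guides and co-transfect them.

First, I will add doxycycline 24 hours beforehand and maintain it throughout. Then I will reverse-transfect 50,000 cells per 96-well with a single mix at our validated doses, 2 pmol of each guide in 150 µL, or about 13 nM each. I must watch the total. Enzyme attaches to guides covalently, and guides that recruit two enzymes can use up the supply at roughly 5 pmol per well, depending on expression.

My reference wells will get each guide alone, or each with a non-overlapping, enzyme-recruiting partner to reach 4 pmol.

For the blot, I will give both guides again at 48 hours and add interferon at about 72. That timing is borrowed from single guides, so I may need to adapt it to JAK1 turnover.

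From parallel wells I will extract RNA, block remaining guides with complementary DNA, reverse-transcribe, amplify and sequence. Each yield is the G peak height divided by the sum of the A and G heights.

A drop beside any partner sends me to a dose titration. Only a drop peculiar to the overlapping pair would justify staggering or new guides. There is little direct evidence on such pairs, so I need this check.

Finally, two yields of one half could mean anything from no doubly edited transcripts to half, with a quarter expected under independence. If interpreting the blot depends on that number, I will sequence individual amplicons.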